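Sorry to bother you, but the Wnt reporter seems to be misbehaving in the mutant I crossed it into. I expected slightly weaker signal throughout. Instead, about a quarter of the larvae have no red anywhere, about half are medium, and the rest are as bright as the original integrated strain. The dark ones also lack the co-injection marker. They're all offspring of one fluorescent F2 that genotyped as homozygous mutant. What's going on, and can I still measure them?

Your reporter is fine. The F2 was homozygous for the mutation but heterozygous for the insertion, so its offspring carry zero, one or two copies in a 1:2:1 ratio. That's why the dark ones also lack the marker.

I wouldn't measure this mixed plate, because copy number could swamp a slight mutant effect, and choosing animals by brightness would bias the result. Instead, single six to eight of the brightest L4s and keep a line whose offspring all carry the marker, checking at least 30. That takes about four days at 20°C.

Then compare that line with the original strain at the same stage and settings, starting with 20 to 30 animals each on three days. A slight reduction could still be there, since it's hard to see by eye.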